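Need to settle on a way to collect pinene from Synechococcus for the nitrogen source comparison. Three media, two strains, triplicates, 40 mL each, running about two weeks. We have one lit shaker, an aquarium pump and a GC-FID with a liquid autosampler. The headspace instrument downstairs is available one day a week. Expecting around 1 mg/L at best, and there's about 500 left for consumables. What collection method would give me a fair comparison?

I would use a dodecane overlay and your own GC-FID. All 18 flasks can run together, whereas splitting an aquarium pump evenly among 18 traps is difficult.

- Use 2 mL of dodecane per 40 mL culture in identical 125 mL flasks with matching closures. Your best case gives 20 mg/L in the solvent at full recovery, and a tenth of that should still be measurable.
- Add the overlay at the same stage throughout, at inoculation if the pilot below shows no inhibition. Buffer all media alike, match the nitrogen supplied, and rotate shaker positions.
- Take 100 microlitres on days 4, 7, 10 and 14 into glass vial inserts, correcting for the volume removed. Record OD and pH too, and report yield per litre and per biomass.
- Start with 1 microlitre at a 5:1 split on a nonpolar column. Hold at 50 °C for three minutes, ramp at 10 °C per minute past pinene, then bake out the dodecane. Calibrate from 0.2 to 25 mg/L in dodecane, with an internal standard such as limonene added to each vial.

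Before committing, run a one-week pilot. Grow cells in each medium with the overlay added immediately, after about 72 hours, or not at all. Dodecane that is harmless on nitrate may inhibit dilute cultures on urea and distort your ranking, though your strains may tolerate it. If any medium needs the delay, use it for all, and if inhibition persists, try waiting until OD730 0.4 to 0.5. Also spike cell-free, overlaid flasks with 20 micrograms of pinene to check that losses are similar across media.

Spend the money on 99% or purer dodecane, standards, inserts and PTFE-lined caps, which should fit your budget. Inject a solvent blank first, since pinene elutes before dodecane, where light impurities can interfere. If they do, try hexadecane, keeping it above 18 °C so it stays liquid.

If even a delayed overlay inhibits growth in any medium, grow everything without it and use the weekly headspace slot. Seal equal aliquots with bicarbonate, illuminate for a fixed period, and measure against standards in matching medium. That compares production rates fairly, though it won't give cumulative titre.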